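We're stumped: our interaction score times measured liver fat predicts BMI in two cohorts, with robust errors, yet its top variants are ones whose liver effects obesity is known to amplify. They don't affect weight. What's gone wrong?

Most likely you've found a real interaction running in the other direction. Obesity raises liver fat, and does so more strongly in carriers of these variants. Measured liver fat therefore contains a genotype-by-BMI term, and multiplying it by a score built from the same variants gives roughly genotype squared times BMI. That predicts BMI even though the variants do nothing to weight. A second cohort reproduces this because it has the same biology, and robust errors only fix the standard errors.

Put an additive polygenic score for liver fat in the product instead, since it doesn't carry that term. Train it in separate people and confirm that it predicts liver fat. Then fit `BMI ~ bmi_score + liver_fat + int_score + int_score:liver_score` with your usual covariates, and test the product. Turn the model round too, retraining the scores with liver fat as the outcome and putting BMI's additive score in the product. Correct for testing both directions.

A signal only with liver fat as the outcome supports the reversed explanation, provided the other test had reasonable power. A score captures only part of liver fat, so losing your signal doesn't settle it alone. Also check whether the whole interaction score, without liver fat in the model, predicts the mean or variance of BMI. Finding neither would fit.

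Then simulate it. Keep your observed BMI values, shuffle the genotypes between people so they can't affect weight, and generate liver fat from a genotype-by-BMI model with realistic noise. Run your original analysis on a few hundred such datasets. If your coefficient falls within the simulated range, you need no effect of liver fat on BMI to explain it. Check the new test's false positive rate there too, and its power with a simulated forward interaction.

Scale could also contribute, since liver fat is skewed and its relationship with BMI is curved. Refit using log liver fat or a spline, and drop the top few loci in turn to see whether one or two carry the result.

These tests suggest a direction without establishing a causal effect. If you still want to know whether liver fat affects weight, use bidirectional Mendelian randomisation, comparing liver variants with different mechanisms, or test baseline liver fat against later weight change. Otherwise, if the checks agree, I'd report this as consistent with adiposity amplifying genetic susceptibility to fatty liver.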